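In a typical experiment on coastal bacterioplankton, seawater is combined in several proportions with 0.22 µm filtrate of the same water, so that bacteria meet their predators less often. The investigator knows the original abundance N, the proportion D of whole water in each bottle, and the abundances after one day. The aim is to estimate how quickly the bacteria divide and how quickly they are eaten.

**What starting abundance should you expect?**
Expect N[D + (1 − D)f], where f, the fraction passing the filter, is about a tenth. Polyethersulfone passes roughly 9-15%, and other materials differ. Evidence is limited, so count your filtrate and starting mixtures.

**Why does N × D mislead?**
With f = 0.12, a 20% bottle starts near 30%. Those uncounted cells masquerade as growth, especially in dilute bottles, inflating both division and grazing estimates.

**Does the filtrate simply add more of the same bacteria?**
No. Its cells are smaller than average and enriched in groups such as Pelagibacterales.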